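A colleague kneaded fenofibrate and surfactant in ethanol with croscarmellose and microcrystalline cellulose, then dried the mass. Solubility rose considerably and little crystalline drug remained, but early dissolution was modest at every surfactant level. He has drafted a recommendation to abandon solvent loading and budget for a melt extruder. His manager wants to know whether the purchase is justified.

Approving it now could blame solvent loading for a fixable order of addition. Drying with microcrystalline cellulose can slow release despite high solubility and low crystallinity, and extra surfactant may not help.

He should knead the solution into croscarmellose alone, dry it, and only then blend in the cellulose. Joint drying sometimes speeds release instead, and laboratories report conflicting outcomes, so he must compare early dissolution with both a dry blend and his original route, matching composition and granule size between the dried batches. Defer the purchase until that ranking is known.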